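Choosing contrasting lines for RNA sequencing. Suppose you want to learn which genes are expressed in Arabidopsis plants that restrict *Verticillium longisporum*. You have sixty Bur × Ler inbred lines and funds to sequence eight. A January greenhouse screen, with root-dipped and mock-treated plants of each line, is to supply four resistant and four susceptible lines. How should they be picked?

Pick them by the fungus in their shoots. In this cross in winter, less stunted lines tend to be more colonised, so choosing by height risks swapping your groups. The likely cause is that slow lines are both more stunted and less colonised. For each line, record the percentage of shoot tips yielding fungus on agar when the first siliques mature. Separately, record inoculated height divided by mock height, and days to maturity in mocks. Unless stunting rises strongly with colonisation in your screen, sequence the four least and four most colonised lines.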